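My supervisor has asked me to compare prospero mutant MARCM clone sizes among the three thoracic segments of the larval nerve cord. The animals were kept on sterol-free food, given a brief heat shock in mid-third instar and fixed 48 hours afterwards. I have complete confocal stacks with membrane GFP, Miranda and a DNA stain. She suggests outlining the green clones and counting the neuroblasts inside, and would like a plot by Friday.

Can I trust green to show the whole clone? The diet and late heat shock make me ask. When such larvae are held for about a week, prospero neuroblasts become quiescent-like, and many lose GFP although Miranda still stains them. Then the cells have to be found independently of the reporter. But these animals were fixed at 48 hours. The clones are young, and the long arrest associated with fading has not happened. Her approach is right, and I will use it.

First, I will code the filenames and check that each stack covers the full depth of all three thoracic segments. Torn cords get excluded before I see any counts.

Second, I will choose a GFP threshold against nearby unlabelled tissue and apply the same rule everywhere. I will build the outlines in three dimensions and page through them to catch obvious segmentation errors. Touching clones that I cannot separate will be logged and left out.

Third, I will count Miranda-positive cells inside each outline, following nuclei through adjacent slices so that none is counted twice. Small clones belong in the data, as two days allows only limited growth.

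Fourth, I will assign each clone to a segment using anatomical landmarks. Doing this after counting should help keep my expectations out of the numbers. A clone on a border goes to the segment containing its center.

Fifth, I will recount a random handful on another day to see whether my scoring is consistent.

Finally, I will plot neuroblasts per clone by segment and fit a count model with animal as a random effect, since clones sharing a cord are not independent. I will give ratios between segments with confidence intervals. The legend will state the diet, induction stage and chase length, and describe the result as neuroblast number in GFP-marked clones.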